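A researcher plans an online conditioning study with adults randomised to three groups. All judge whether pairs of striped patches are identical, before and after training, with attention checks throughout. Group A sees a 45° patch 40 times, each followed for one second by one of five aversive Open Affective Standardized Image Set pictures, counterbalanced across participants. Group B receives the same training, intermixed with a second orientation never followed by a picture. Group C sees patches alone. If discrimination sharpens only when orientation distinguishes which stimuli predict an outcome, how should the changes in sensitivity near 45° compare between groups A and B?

Consider what a participant experiences during training. In group A, a patch appears and an unpleasant picture follows every time. The patch's arrival tells them everything, so they have no reason to attend to its tilt. In group B, only some patches lead to a picture, and tilt is the way to tell which. Both groups get the same 40 pairings at 45°, but orientation is informative only for B.

I did wonder whether stock pictures, seen repeatedly for a second at home, would stay unpleasant. Some habituation is likely by the later trials. However, an easily seen contingency is usually learned early, while the pictures are still fresh, and both groups get the same exposure to them. The hypothesis also requires only that orientation predict an outcome, which remains true of a picture that has become milder. To erase the contrast, the pictures would have to be so unengaging that people ignored the pairing from the start, which is unlikely for attentive adults viewing images selected as aversive. Unpleasantness ratings would mainly help you decide whether to describe the learning as aversive.

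Participants will also reach the second test more practised at the judgement, which could improve sensitivity by itself. That practice is shared by A and B, so it drops out of their comparison, and group C shows how much comes from retesting and exposure alone.

You should therefore expect a larger gain in sensitivity near 45° in group B than in group A, given a second orientation that people can tell apart from 45°. Group A should show no sharpening beyond the practice effect in C, even if its members learn perfectly well to expect the picture. The key comparison is the before-to-after change in B minus that in A, which should be positive for a measure such as d′.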